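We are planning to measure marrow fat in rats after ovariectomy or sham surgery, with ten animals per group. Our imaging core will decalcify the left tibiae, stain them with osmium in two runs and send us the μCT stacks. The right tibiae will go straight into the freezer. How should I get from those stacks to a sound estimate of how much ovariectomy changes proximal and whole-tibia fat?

An osmium-stained tibia can look excellent distally and still read low for proximal and total fat if its proximal cortex is ruptured. That is established in female mice with drug-expanded marrow fat, where it sometimes hides a strong effect. Whether rats show the same loss needs checking in your own scans before you average them.

1. Have someone mask the group identities. Before segmenting, set the display to reveal the dim, decalcified cortex and scroll through each proximal shaft in cross-section. Record the bone as intact or ruptured. You are looking for an actual break in the wall, so disregard vessel channels and patchy stain. Include every bone, however gently it was handled.
2. Lay out the rupture counts by surgery group, staining run, storage and transport. Unequal rates could shrink or inflate the apparent effect of ovariectomy.
3. Obtain two fat volumes per bone, divided at the tibia-fibula junction.
4. Set ruptured bones against intact ones for each region, within the same surgery group and run where possible. Lower proximal values with similar distal values would match the mouse pattern. With only a few ruptured bones, failing to find a difference is weak reassurance.
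5. Calculate the proximal and whole-tibia effects from intact bones, then present them again with ruptured bones added. Keep the distal measurements of ruptured bones if they hold up in your comparison, and report how many rats contribute to each region.

If one group has no intact bones, regard its proximal and total volumes as likely underestimates, and do not read a null result as evidence that surgery did nothing. The unfixed right tibiae would then offer a cross-check through qPCR for Adipoq and Fabp4.

If all twenty cortices are continuous, use all twenty as planned. If any is broken, make the intact-bone estimate your main result for proximal and whole-tibia fat.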